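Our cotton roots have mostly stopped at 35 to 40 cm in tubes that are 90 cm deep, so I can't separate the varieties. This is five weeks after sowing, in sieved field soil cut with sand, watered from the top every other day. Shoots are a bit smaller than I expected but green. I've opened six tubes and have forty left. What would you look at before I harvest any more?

Check the moisture below 40 cm first. Frequent top watering often wets only the upper part of a tube, and cotton roots should be well past that depth by five weeks. Use the opened tubes if they are still intact, or drill small side holes in a few others, and compare moisture and firmness at 20, 40, 60 and 80 cm.

If the lower soil is dry, water slowly until the tubes drain, then water more deeply and less often. If it is saturated, grey or sour smelling, with brown root tips, clear the outlets, add wicks and cut back watering. If moisture looks reasonable but the tips are thickened, kinked or running sideways, suspect a dense layer, especially if 40 cm matches a break in filling. Bulk density above roughly 1.6 to 1.7 g/cm³ would support that. Should none of these fit, check temperature and pH at depth, since cotton roots slow markedly below about 18°C and in strongly acid soil.

Hold the remaining forty for now. Correct any watering problem in all of them, then open three or four after ten to fourteen days and look for new white roots below the old limit. Compaction means starting again, with evenly moistened soil packed in weighed 10 cm layers to about 1.4 g/cm³, roughening each surface before adding the next.

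If nothing explains it and the tubes are bare PVC, compare a few with and without polyethylene sleeves before resowing. Unlined PVC can leave soybean small and shallow-rooted in wick-watered sand and calcined clay, though that may not apply to top-watered cotton in soil.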